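Can improving access to a surface destroy what I came to find? I have been reading about EDTA, added to help a fluorescent protein reach bacterial walls. Some species that label without it go dark with it, possibly because it removes surface layers or metal ions needed for binding. The general point is that a preparative loss looks just like natural absence.

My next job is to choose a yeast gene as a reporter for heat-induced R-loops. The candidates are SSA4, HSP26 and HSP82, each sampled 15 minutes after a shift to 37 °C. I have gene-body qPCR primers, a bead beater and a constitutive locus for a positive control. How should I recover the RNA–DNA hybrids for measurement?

Whatever I choose, a reversible association has to last from living cell to readout, and treatments that remove unwanted material can take it along. In DRIP, where the S9.6 antibody pulls hybrids from purified DNA, extraction would be my EDTA and a blank candidate my dark species. I might discard my best reporter. The microbiologists can simply omit their additive, but I have to open the cells, so I need to secure the signal first.

DRIP can overlook acutely induced hybrids despite a good constitutive control, probably because they fall apart without fixation. This is established for only one gene, but I won't gamble my shortlist on it. I'll use R-ChIP, immunoprecipitating crosslinked FLAG-tagged RNase H1 as a marker of hybrids. I'll withdraw doxycycline from the tet-off strain 16 hours ahead, then fix the warm cultures in 1% formaldehyde for 10 minutes before spinning. A candidate qualifies only if it beats its unshifted value, the induced empty-vector strain and an intergenic site.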